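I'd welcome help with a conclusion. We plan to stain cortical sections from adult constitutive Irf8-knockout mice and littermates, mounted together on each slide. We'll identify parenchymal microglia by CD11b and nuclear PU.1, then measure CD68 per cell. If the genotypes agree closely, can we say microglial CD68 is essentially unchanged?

Staining batches needn't worry you, because both genotypes share each slide.

You are, though, finding mutant cells through a protein they might stop displaying, which can leave only the healthiest to be scored. In axons treated with jasplakinolide, some stretches inexplicably lose spectrin, so scoring only spectrin-stained stretches overstates protection.

That error requires the identifying stain to fade. It can after developmental Arp2/3 loss, where reactive microglia can remain CD45-low while a subset becomes markedly CD11b-low and escapes selection. But yours are adult constitutive Irf8 knockouts, whose sections retain control-like CD11b. They lose IBA1, which you aren't using, and CD11b with PU.1 is the best way to identify them. Go ahead, and if the confidence interval is narrow, report control-like CD68 in these sections.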